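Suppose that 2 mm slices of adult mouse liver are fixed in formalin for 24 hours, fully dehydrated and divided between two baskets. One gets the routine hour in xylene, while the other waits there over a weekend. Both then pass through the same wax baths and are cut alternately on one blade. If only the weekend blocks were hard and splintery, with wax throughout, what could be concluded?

A dull blade is the first suspect, but this one also cuts the good blocks.

Tissue that breaks up on cutting can have had too little solvent exchange as well as too much exposure. For the first to apply, something must delay the exchange, so that an earlier liquid stays behind and excludes the embedding medium. Packed yolk probably does this in early Xenopus embryos, where 12–16 hours in xylene, before an hour in wax at 65°C, is reported to improve sectioning.

Adult liver contains no yolk, however, and thin slices of it are just what routine schedules are designed for. The textbook reading therefore stands: prolonged xylene would have made the tissue brittle. Keep the routine hour of clearing, and time future runs so that the slices go straight on into wax.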